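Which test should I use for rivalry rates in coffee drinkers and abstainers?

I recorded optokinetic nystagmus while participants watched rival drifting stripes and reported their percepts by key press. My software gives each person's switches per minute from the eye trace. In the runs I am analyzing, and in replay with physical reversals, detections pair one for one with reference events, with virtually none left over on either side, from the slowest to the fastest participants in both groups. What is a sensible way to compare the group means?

Most people would start with Welch's t test on the participants' rates, and that is the right choice here.

The time to hesitate is when the only support for a nystagmus detector is a high correlation and well-aligned switch times. It could still miss a share of real switches while adding a steady trickle of false ones. That would raise low rates and lower high ones, making the groups look more alike than they are.

Your one-for-one pairing settles the matter. Misses would leave reference events unpaired, and false alarms would leave detections unpaired. You have virtually none of either, across the whole range of rates, in both groups and in the very runs you are comparing. There is nothing to correct.

Use one rate per participant, plot the values to check for strong skew or outliers, and run the test. Report both means and their difference with a confidence interval, and describe the event matching in your methods. You have no reason to call the difference an underestimate.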